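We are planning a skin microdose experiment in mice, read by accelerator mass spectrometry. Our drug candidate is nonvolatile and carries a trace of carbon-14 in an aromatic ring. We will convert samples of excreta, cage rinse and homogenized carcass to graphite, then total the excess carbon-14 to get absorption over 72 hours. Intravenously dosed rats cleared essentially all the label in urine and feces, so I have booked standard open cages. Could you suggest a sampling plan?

Label exhaled as CO₂ was absorbed, yet it appears in none of your samples, however sensitive the instrument. Rat results cannot exclude that loss in mice, and oral mouse results could not cap it. You might miss something like a quarter of uptake, though the evidence is too sparse to supply a correction.

1. Switch to individual sealed, flow-through glass chambers, and guard the dose sites against grooming.
2. Pull the exhaust through paired isopropanol traps followed by paired 1 N sodium hydroxide traps, all on ice.
3. Renew them at 4, 8, 12, 24, 48 and 72 hours. Analyze each separately to detect breakthrough.
4. Precipitate the CO₂ as barium carbonate. Multiply its total carbon by its excess carbon-14 per unit carbon, using undosed mice for background.
5. Add CO₂ and exhaled volatiles to your planned total, keeping washed dose-site skin separate.
6. Run a dosed chamber without a mouse to detect evaporation, and compare the trapped percentage with your radiochemical impurity level.

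Return to open cages only if a matching, full-length pilot shows negligible exhalation.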